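## Anti-CSF1R does not reliably spare CD206+ macrophages

In the adult mouse submandibular gland, brief anti-CSF1R treatment markedly depletes CD11c+CD206− macrophages compared with isotype antibody. Results for the rarer CD206+ subset differ between labs. These cells are relatively spared in at least one lab giving the antibody AFS98 intravenously, at 0.25 mg daily for three days or 1.4 mg in total over eleven days. In another, giving it intraperitoneally at 2, 0.5 and 0.5 mg on consecutive days, both subsets fall markedly, though not necessarily equally. Whether dose, route or something else explains the difference is unknown.

It is tempting to borrow a regimen and assume that CD206+ cells will survive. If they do not, you could run short of cells or credit one subset with effects of losing both.

## What sparing does and does not mean

Established CD206+ cells might need CSF1R less acutely, but this is unproven, and the antibody could instead be blocking their receptors incompletely. Lifelong loss of a Csf1r enhancer reduces both subsets, so sparing does not mean independence from CSF1R.

In other tissues, anti-CSF1R can strongly or even preferentially deplete similar LYVE1+ or Folr2-high macrophages. Allow for losing both subsets in any new tissue or with another inhibitor.

## Count both subsets on your regimen

By default, budget for losing both. Use absolute counts, because macrophages make up most of this gland's CD45+ cells, so a subset's percentage can hold steady while its numbers fall. Include sections, since flow cytometry reportedly underrepresents CD206+ cells.

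Pilot your exact regimen in three or four mice, with as many isotype controls matched for age and sex. Count both subsets in one gland per mouse by flow cytometry with counting beads. Section the other and stain for IBA1 and CD163, a stand-in for CD206. If both methods show CD206− loss with CD206/CD163+ numbers preserved, treat the regimen as selective for cell number, although survivors may function differently. If both subsets fall, even unequally, do not attribute effects to either alone.

## Set animal numbers by the limiting subset

Either subset could limit yield. Until you have pilot counts, assume that only 5–20% of each remains, which is a planning guess and not a measured value. For each subset, multiply the cells required by a safety factor, such as 1.5, divide by the yield per treated mouse and round up. The larger result is your number of mice per replicate. Recalculate with your pilot yields before committing to the full experiment.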